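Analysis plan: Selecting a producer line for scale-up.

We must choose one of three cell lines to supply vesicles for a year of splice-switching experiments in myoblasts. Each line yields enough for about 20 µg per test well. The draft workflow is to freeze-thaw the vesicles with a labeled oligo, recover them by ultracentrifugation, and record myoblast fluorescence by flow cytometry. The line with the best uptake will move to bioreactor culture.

A ranking from the draft workflow could reward whichever vesicles pellet best, or wrongly reject all three lines. Re-pelleting such small loaded samples can abolish most of their fluorescence, and we cannot assume equal losses across lines.

Samples: We will therefore omit that step. Each well of about 100,000 myoblasts will receive a whole 20 µL loading reaction, containing 20 µg of vesicles and 1 nmol of oligo, in a final 250 µL with vesicle-depleted serum. Reference wells will receive buffer and oligo at the same final 4 µM. Untreated and lipofected wells will accompany each run.

Endpoint: After four hours and a cell wash, we will calculate each line's score as mean fluorescence with its vesicles minus mean fluorescence in the reference wells. We will also report percent positive cells.

Decision: We will favor the line that scores highest across independent preps, titrating vesicle dose if scores are small. Fluorescence does not establish cytosolic delivery, so a splicing assay will precede scale-up.

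Later cleanup: Because evidence on these losses is thin, we will compare fluorescence on vesicle-capture beads before and after any purification we consider.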